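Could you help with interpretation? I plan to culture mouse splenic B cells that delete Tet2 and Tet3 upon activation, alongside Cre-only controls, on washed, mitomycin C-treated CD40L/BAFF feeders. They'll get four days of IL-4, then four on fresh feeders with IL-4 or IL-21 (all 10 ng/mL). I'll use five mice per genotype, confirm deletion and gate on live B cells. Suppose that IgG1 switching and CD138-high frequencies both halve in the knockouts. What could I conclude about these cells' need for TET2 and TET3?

One concern is that the result could be peculiar to feeder culture. CD40L, BAFF and cytokines provide strong, sustained stimulation, but they act through normal B-cell pathways, and both genotypes receive the same signals. Washing limits mitomycin carryover, and replacing feeders at day four limits their decline. Exhaustion of medium would tend to affect the faster-growing culture most, so it is an unlikely source of a twofold knockout deficit. The system limits extrapolation to animals without undermining the comparison.

Timing also matters. Deletion and protein loss probably take roughly two to three days, overlapping the onset of switching, while most CD138-high cells arise during days four to eight. With divisions roughly every 8 to 12 hours, there is ample time to dilute residual protein. Early TET activity would tend to shrink the difference, so the remaining response need not be wholly TET-independent.

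Finally, both outcomes are linked to division, so slower growth or selective death could contribute. Explaining a halving this way would probably require a substantial proliferation or survival deficit, which live-cell counts at days four and eight should help reveal. That would refine the mechanism while leaving the requirement intact.

The supported conclusion is that B cells need TET2 and TET3, considered together, for normal IgG1 switching and efficient formation of CD138-high plasmablasts under these conditions. The CD138 comparison should be most informative with IL-21. The result does not establish an absolute requirement, each enzyme's individual share, or the size of the effect in vivo.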